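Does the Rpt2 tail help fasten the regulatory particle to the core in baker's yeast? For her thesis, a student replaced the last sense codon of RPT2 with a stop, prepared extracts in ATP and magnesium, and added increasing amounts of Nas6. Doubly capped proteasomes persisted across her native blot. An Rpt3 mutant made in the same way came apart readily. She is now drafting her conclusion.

Her stop codon leaves two of the three HbYX residues in place. A blot reports only the stability that a mutation takes away, so persistent bands fit both a dispensable tail and an incompletely disabled one. The Rpt3 control cannot separate these, because losing one residue suffices for Rpt3 and Rpt5 but not for Rpt2. It follows that she must move the stop two codons earlier, removing the entire motif, and repeat the titration. That strain still yields workable amounts of 26S, and she should expect dissociation, although weaker than in her control.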